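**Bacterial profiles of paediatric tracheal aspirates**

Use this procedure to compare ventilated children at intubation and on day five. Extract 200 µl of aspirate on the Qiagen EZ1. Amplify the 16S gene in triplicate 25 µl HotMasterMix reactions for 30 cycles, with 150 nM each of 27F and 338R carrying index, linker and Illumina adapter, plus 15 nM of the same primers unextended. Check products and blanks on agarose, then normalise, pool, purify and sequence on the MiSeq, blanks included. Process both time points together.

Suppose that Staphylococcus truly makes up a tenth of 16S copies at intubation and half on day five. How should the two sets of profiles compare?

The unextended primers could skew the profiles if they favoured different taxa, but they have the same binding sequences as the long primers, so they recognise essentially the same templates. They are present at a tenth of the concentration and mainly help early amplification, before tailed products accumulate. Any small preference also applies to both time points, and could not plausibly erase or create a fivefold shift. As in any 16S survey, read percentages will only approximate the true proportions. The day-five profiles should show a clear rise in Staphylococcus, from roughly a tenth of reads to roughly half, with the combined share of other taxa falling accordingly.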